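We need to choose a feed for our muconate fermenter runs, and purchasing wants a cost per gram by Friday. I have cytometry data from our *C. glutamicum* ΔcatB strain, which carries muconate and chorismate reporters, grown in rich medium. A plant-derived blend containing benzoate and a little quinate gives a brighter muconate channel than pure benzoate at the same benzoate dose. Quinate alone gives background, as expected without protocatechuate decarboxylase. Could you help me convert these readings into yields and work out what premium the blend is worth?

Base the premium on chemically measured muconate, because these readings cannot yet support a yield. In this strain, as little as 0.1 mM quinate can raise the benzoate-driven signal without becoming muconate itself. Whether the extra light means extra product is unresolved, and the evidence covers only fluorescence in rich medium.

Before Friday, do the following.

1. Titrate both compounds in your reporter strain and select unsaturated doses. Follow growth, since benzoate beyond roughly 1 mM can depress both density and signal.
2. Grow biological replicates with no feed, pure benzoate (A), pure quinate (B) at the blend's level, and A plus B. Include the blend at matched benzoate. Record both channels and save the supernatants.
3. Compute E = (F_AB − F_B)/(F_A − F_none) from mean muconate-channel fluorescence. Independent feeds give 1. If E is clearly higher and the defined mixture matches the blend, quinate is enough to explain its brightness.
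4. Quantify muconate and remaining benzoate by HPLC or LC-MS. This step decides the purchase.
5. Divide feed cost per liter by measured grams of muconate per liter. If titers match, brightness earns no premium. If the blend yields more, also price benzoate supplemented with quinate. Confirm the ranking in your fermenter medium, where the interaction may differ.

If you want to rank future feeds by fluorescence, continue with these steps.

6. Dilute quinate at constant benzoate to learn whether traces in other lots would matter.
7. Repeat the four conditions with the muconate reporter alone. Expect the effect to remain, so dropping the chorismate reporter will not solve it.
8. Delete qsuB, whose enzyme diverts quinate carbon to protocatechuate, and repeat them again. The enhancement should disappear.
9. Rebuild both calibrations, expecting a similar benzoate response and a larger chorismate response to quinate. Keep verifying yields chemically in the strain you will actually ferment.

If chromatography cannot be finished in time, tell purchasing that no yield advantage has been established.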